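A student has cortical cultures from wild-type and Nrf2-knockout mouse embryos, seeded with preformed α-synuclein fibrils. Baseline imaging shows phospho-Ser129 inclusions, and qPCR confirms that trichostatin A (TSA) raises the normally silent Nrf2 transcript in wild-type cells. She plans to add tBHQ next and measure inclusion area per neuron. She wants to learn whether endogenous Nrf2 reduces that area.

Begin with what sets the measurement. As a bookkeeping model, write:

Change in burden = H − B(A).

Here A is Nrf2 activation, B is the resulting benefit, and H is any burden added by the activator's own stress.

1. A change of zero implies only that H equals B. Both could be zero, or both substantial. Showing that Nrf2 targets rose establishes A without separating these cases.

2. H cannot be assumed negligible. Neurons have weak antioxidant defences, tBHQ stresses them from about 10 µM, and oxidative stress promotes aggregation. Cancellation is unproven, but would explain why TSA plus tBHQ can induce targets without lowering α-synuclein.

3. To compare compounds, we must therefore hold A constant. Repressed neurons cannot report it, so measure Srxn1 by qPCR in astrocytes after 8 hours with tBHQ (1, 10, 50 µM) or CDDO-TFEA (5, 50, 250 nM).

4. We also need an indicator of stress that does not depend on Nrf2. Jun provides one. Measure it in astrocyte-free neurons after identical exposures, and count survivors at 24–48 hours.

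5. The selection rule follows: among effective doses with equal Srxn1 induction, take one causing neither Jun induction nor death. Expect 250 nM CDDO-TFEA to activate about as strongly as 50 µM tBHQ while passing both checks. It too is an electrophile, so confirm this locally.

6. With stress minimised, the measured change should mainly reflect B. Apply 1 µM TSA for 8 hours, then the selected activator for 24 hours, and verify Hmox1 and Nqo1 induction. CDDO-TFEA should cut aggregate staining by about half.

7. Finally, B requires Nrf2 to be both expressed and activated. Each drug alone should therefore fail, as should the pair in knockout cultures.

The quantity obtained is protein burden, so it does not establish a faster degradation rate.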